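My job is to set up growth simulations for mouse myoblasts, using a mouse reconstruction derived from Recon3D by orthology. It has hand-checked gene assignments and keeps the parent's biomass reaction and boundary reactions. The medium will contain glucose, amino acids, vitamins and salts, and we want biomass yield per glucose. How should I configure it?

Misassigned orthologues would be the obvious concern, but those have been checked by hand. What catches my attention is the inherited boundary. A network can appear complete for as long as something outside it hands over the pieces it cannot build, and copying the network copies that dependence.

The mouse biomass may therefore rely on lipid that my medium won't provide. If so, open sinks would credit glucose with growth partly paid for by fat, while closed sinks would make the myoblasts seem unable to grow.

I know that Recon3D 3.01 has no synthesis route to its generic acyl groups, Rtotal, Rtotal2 and Rtotal3, and that a triglyceride sink covers for this. For the mouse version it's only a suspicion. I'll close sinks and demands, impose the medium, and try temporary demands on real and generic acyl-CoAs. If only the real ones carry flux, I'll pool stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA, one of each, reversibly into four cytosolic Rtotal-CoA, and let the three generic forms interconvert. Every donor must be producible, which excludes linoleate in mice too. Before calculating yields, I'll require growth in the medium and no ATP or carbon production without uptake.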